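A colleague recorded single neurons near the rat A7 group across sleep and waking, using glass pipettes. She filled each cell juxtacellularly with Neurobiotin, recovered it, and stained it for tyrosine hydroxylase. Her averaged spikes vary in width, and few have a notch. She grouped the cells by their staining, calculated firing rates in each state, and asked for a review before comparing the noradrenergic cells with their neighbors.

Recordings like these arise when a pipette passes through intermingled cell types and picks up whichever neuron is nearest. Usually only the recording site is marked, so the transmitter has to be inferred partly from the spike. That is when width and notches mislead, because noradrenergic cells can lack a notch and ordinary spikes can last just as long. In that case, one divides the time from onset to trough by the time from onset to the baseline crossing after the main peak, and treats values above about 1.7 as candidates.

Here, however, each recorded neuron was itself filled and stained. No cell entered either group because of its waveform, so overlapping widths cannot have mixed the groups. In this part of the pons, a filled cell containing tyrosine hydroxylase can be taken as noradrenergic, and a smooth spike is no reason to doubt it.

Her grouping is sound. She should compare firing rates across states as planned, with no further screening of the spikes.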